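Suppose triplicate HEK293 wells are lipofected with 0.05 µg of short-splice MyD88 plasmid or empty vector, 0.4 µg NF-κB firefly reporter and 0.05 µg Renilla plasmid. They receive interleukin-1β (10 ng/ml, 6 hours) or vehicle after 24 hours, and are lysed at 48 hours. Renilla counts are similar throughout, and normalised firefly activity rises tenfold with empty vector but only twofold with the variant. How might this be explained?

The short splice form of MyD88 keeps its TIR and death domains but lacks the intermediate region needed to recruit IRAK4. It can therefore join the interleukin-1 receptor complex and associate with normal MyD88 without supporting IRAK1 phosphorylation. HEK293 cells respond through their own receptor and MyD88, so there is a working pathway for it to compete with.

If that reading proved wrong, what might you have missed? Overexpression could impair reporter delivery or general cell function. However, it would have to cut induction fivefold while sparing Renilla, which depends on the same uptake and expression machinery. With only 0.05 µg of variant plasmid, matched empty vector and similar Renilla counts, that is unlikely.

Renilla would not reveal a rise in basal NF-κB activity. If the variant raised unstimulated firefly fivefold, induction would fall from tenfold to twofold with no reduction in the stimulated signal. Overexpressed full-length MyD88 can activate the pathway by itself, but the short form lacks the region required, so this is also unlikely. Your existing vehicle wells let you check it directly.

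Finally, if the six-hour treatment ends at 30 hours, firefly will decay before lysis at 48 hours. Both groups share that schedule, though, and the tenfold control response shows that ample signal remains.

The likeliest explanation is that short MyD88 acts as a dominant-negative inhibitor of interleukin-1β signalling. It forms unproductive complexes that recruit IRAK4 poorly, reducing IRAK1, TRAF6 and IKK activation and hence NF-κB transcription. The remaining twofold response is consistent with incomplete competition against endogenous full-length MyD88, including in reporter-bearing cells that express little variant.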